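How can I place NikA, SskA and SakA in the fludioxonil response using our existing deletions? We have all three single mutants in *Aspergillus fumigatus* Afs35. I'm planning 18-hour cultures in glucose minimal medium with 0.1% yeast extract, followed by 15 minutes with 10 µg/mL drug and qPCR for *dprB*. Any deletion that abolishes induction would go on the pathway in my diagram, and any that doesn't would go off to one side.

Run vehicle, 0.1, 1 and 10 µg/mL in wild type and the mutants before drawing anything. At 10 µg/mL, induction needs SskA and SakA when NikA is present, but ΔnikA still partly responds. Your rule would wrongly push NikA aside. At 0.1 and 1 µg/mL, wild type induces *dprB* and ΔnikA doesn't.

Compare each strain with its own vehicle and with untreated wild type, and add later harvests. Blot for phospho-SakA too, since lost transcripts alone show requirement without giving order. Remember that ΔnikA starts with raised phosphorylation.

Don't draw a second sensor as fact. Excess drug could enter at or above SskA, but NikA might just speed up or sensitize a single response.

Is lowering the dose sure to work? It does expose NikA dependence in your background and conditions. It isn't guaranteed elsewhere, and it won't by itself explain the high-dose response. Check that your wild type responds at the lower doses, and if ΔnikA stays silent there, put NikA on the pathway and mark the high-dose route as unexplained.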